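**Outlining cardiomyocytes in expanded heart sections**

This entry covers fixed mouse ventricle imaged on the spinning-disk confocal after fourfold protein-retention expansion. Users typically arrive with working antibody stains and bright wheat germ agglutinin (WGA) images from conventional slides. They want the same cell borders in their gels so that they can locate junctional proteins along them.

The usual first attempt is fluorescent WGA followed by Acryloyl-X. With few lysines to tether it, WGA is poorly retained, regardless of initial brightness or antibody performance.

1. Label with biotinylated WGA and wash, to mark the borders.
2. Add acrylamide-modified streptavidin before gelling, because it copolymerizes and holds the pattern. Keep free biotin out to preserve its sites.
3. Anchor, gel, digest and wash away protease, then add biotin-coupled fluorophore, which escapes polymerization damage. Wash and expand.
4. Verify against direct-label and no-WGA sections, since findings vary by lab and heart contains endogenous biotin.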